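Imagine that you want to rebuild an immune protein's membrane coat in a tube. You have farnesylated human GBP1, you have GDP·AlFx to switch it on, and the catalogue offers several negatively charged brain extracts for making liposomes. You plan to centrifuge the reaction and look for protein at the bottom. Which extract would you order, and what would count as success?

Order brain polar lipid, because GBP1 coats it. Offer the protein Folch fraction I and it mostly polymerizes in solution. Your centrifuge brings down both products, so success has to be seen. Not every lab gets the same lipid preference, which is another reason to put your own samples under the electron microscope. Negatively stain one reaction with liposomes and one without. The latter teaches you to recognize polymers, which are discs about 60 nanometres wide, sometimes stacked. When your vesicles wear a fringe about 30 nanometres thick, you have coats and can proceed.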